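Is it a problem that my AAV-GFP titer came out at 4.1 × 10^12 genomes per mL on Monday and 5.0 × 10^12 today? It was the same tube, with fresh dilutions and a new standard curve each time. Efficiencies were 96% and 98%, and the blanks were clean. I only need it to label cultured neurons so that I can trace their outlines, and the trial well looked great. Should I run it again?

No, that's not a problem, and you don't need to run it again. The two values differ by about 20%, or roughly 0.3 of a cycle, which is normal for qPCR with fresh dilutions and a new standard curve. Your efficiencies and blanks are good too.

Record both and call the stock about 4.5 × 10^12 genomes per mL. The trial well is the better guide for your purpose anyway, because it shows how the virus performs in your neurons. Keep the same volume per well, cell density, age at transduction and time to imaging, scaling by cell number if you change plate format.

For tracing, the only adjustment you might want is less virus, since outlines are easier to follow when neighboring cells are unlabeled. If the processes overlap, try threefold and tenfold lower doses in spare wells and allow 7 to 14 days for GFP to fill them. Should the fine branches look dim, anti-GFP staining after fixation will bring them out.

Keep the stock at −80 °C in small, low-binding aliquots, with a thawed one in the fridge for a week or two of use, and go ahead with your labeling.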